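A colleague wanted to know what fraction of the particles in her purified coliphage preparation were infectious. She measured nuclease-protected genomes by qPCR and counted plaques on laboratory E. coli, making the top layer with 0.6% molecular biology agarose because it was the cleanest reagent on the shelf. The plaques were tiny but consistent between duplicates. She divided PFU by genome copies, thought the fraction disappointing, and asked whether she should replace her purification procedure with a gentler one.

She should repeat the plaque count before changing the purification. Any phage that fails to make a visible plaque enters her calculation as an inactive particle, and her overlay makes such failures more likely.

The larger concern is concentration. Top layers in the customary 0.5–0.75% range can put a titer severalfold too low, and the infectious fraction falls by the same factor. Agarose adds to the difficulty despite its purity. Even when dilute, it can produce fewer plaques than matching agar, at half the diameter or less, probably because its stronger gel impedes the phage. Agreement between duplicates is no protection, since both share the bias.

I recommend ordinary bacteriological agar at 0.3% on a 1.5% base, with 0.2% and 0.5% poured alongside it. She should plate the same dilutions in all three, in duplicate, and do this three times independently without varying host density, overlay volume or incubation. The plates need 30 minutes on a level bench at about 20 °C, and longer at 0.2%. Any that might slide should be incubated with their lids up.

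She should then photograph them beside a ruler, measure isolated plaques, and compute PFU/mL as count ÷ (milliliters plated × dilution). Comparing log titers will show where a softer gel stops raising the count. From that plateau she should take the softest recipe that sets dependably and leaves plaques distinct, which will probably be 0.3%. The effect has not been established across many phages, so she cannot simply multiply her old titer by a correction factor.

Only then should she divide PFU/mL by genome copies/mL. The result is a plaque-forming fraction, as some infectious particles may still go undetected. To judge the purification, she should measure that fraction before and after it with the same overlay. A drop under those conditions would be a reason to try gentler handling.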